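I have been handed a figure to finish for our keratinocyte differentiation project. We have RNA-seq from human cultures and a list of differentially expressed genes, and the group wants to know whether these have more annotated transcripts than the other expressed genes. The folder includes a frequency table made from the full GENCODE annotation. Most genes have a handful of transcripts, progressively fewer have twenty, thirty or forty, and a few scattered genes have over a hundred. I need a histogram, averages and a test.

Can I take these counts at face value? I could not if the annotation pipeline had stopped keeping transcripts at some limit. Ensembl's Atlantic salmon annotation, release 112, ends at ten per gene, apparently for technical reasons. With data like those, I would read the top value as "ten or more" and handle those genes separately in every group, because isoform-rich sets would be undercounted most.

The sign would be an abrupt end at a low or round number, perhaps with genes heaped on it. My table covers the full annotation, and it dwindles gradually to a few isolated values above a hundred. There is no ceiling here. Dropping the highest counts would only discard good information, so every gene stays in.

I will plot the whole range and report each group's mean and median. My background will be the remaining genes that passed the same expression filters. I will compare the groups with a permutation Wilcoxon test, shuffling labels within expression strata. The axis will read "annotated transcripts per gene", since the catalogue cannot tell me how many isoforms our keratinocytes make.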